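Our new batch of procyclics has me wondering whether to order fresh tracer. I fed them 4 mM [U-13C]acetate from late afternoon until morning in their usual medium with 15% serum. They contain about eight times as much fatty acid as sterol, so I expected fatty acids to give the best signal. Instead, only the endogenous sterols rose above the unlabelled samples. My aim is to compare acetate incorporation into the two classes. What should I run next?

Your tracer works, as the labelled sterols show. A bigger pool need not receive more acetate, because serum can stock it. At equal incorporation, your fatty acids would show about an eighth of the overall sterol excess, easily missed against natural 13C.

Run 16 hours with 10 µCi of [1-14C]acetate in 5 ml at 4 mM acetate, where natural background is negligible. Transesterify the extracted lipids, separate the classes by thin-layer chromatography, and convert band counts to nmol using the medium's specific activity. Normalise to time and cell number. The two rates may well be similar.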